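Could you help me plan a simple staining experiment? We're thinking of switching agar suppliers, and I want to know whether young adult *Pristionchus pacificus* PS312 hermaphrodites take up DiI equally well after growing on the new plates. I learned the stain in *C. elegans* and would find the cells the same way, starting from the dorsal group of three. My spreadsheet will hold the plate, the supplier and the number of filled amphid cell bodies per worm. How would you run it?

Counts like yours arise when dye enters exposed sensory endings and spreads along the membrane to the cell bodies. Trouble comes when those bodies are given *C. elegans* names by position, since the similar-looking dorsal group in *P. pacificus* probably has a different membership. Your spreadsheet holds only totals, which are the same whatever the cells are called, so go ahead with DiI as planned.

Grow several plates on each agar in parallel. Rinse well-fed worms once in M9, and stain for two hours at about 23°C in 300 µl M9 containing DiI at 1:150 (6.7 µM). Follow with two 800 µl M9 washes and about 30 minutes on OP50-seeded NGM.

Have someone code the slides, keep the microscope settings fixed and focus through both sides of each head. Full staining in these animals is five amphid pairs, so score ten cell bodies as complete. Starting from the dorsal three is a good way to keep your place. Then average the counts within each plate and compare the plate means between suppliers.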